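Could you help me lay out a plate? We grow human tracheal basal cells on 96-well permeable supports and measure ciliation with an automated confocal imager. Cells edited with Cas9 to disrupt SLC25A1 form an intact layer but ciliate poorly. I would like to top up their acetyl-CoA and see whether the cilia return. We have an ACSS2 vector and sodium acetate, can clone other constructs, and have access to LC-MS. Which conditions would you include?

Give your best wells to citrate replacement. The reagents you have are likely to leave the edited cells with even fewer cilia. ACSS2 can increase the acetyl-CoA you see by LC-MS without replacing what citrate and ACLY provide for this fate decision.

First, clone SLC13A5. Airway basal cells make very little of this plasma membrane transporter, so simply adding citrate is a poor test. Plate edited cells with transporter or empty vector, each with and without citrate, and use LC-MS on washed cells to confirm entry. Plan enough replicates to detect a partial effect, which should require both transporter and citrate.

Second, add wells expressing Cas9-resistant SLC25A1, either wild type or the transport-dead R282H mutant, at matched protein abundance. If only the wild type restores cilia, transport is implicated. Include ACLY-depleted wells to see whether they share the defect.

Third, look up or measure acetate in your medium. A background near 1.8 mM can be enough that another 2 mM makes no difference to acetyl-CoA.

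Fourth, reserve eight conditions for the bypass: edited or control cells, ACSS2 or empty vector, and added acetate or none. Analyze changes in both directions. You will have to measure how large any loss is in your format.

Fifth, harvest companion inserts after roughly two days of air exposure for FOXJ1 promoter accessibility and H3K27 acetylation. Image ciliated area at about three weeks, collect FOXJ1 mRNA, and stain goblet cells to learn whether differentiation is blocked more broadly.

Do not abandon the acetyl-CoA idea if acetate fails. Alongside citrate rescue and a matching ACLY defect, that outcome points to a need for the native supply. Separate pools are plausible but unproven, and your control cells will help reveal whether overexpressed ACSS2 is simply harmful.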